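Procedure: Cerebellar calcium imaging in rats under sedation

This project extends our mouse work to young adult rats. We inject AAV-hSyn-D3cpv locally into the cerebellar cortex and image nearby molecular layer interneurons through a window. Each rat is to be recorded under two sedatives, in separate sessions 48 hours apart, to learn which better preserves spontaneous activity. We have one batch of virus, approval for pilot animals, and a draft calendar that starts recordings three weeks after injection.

1. Establish the cells' usable period before booking. In mice, they brighten by days 3–4 and may deteriorate around day 6 (day 12 with mannitol), so three weeks risks missing them.
2. Take pilot stacks every two to three days from day 3, because those timings are thinly supported and rats may differ.
3. Set the deadline two to three days before the first beaded axons, swollen somata or missing cells.
4. Start at least two days before that deadline so both sessions fit. Finish handling before surgery, preserving about three days for recovery.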